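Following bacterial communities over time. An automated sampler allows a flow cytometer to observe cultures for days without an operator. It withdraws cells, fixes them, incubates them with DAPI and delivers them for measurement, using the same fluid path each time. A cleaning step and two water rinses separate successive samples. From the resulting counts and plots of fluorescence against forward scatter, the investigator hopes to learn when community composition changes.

The natural choice for the cleaning step is ready-to-use FlowClean straight from the bottle, but this can itself change the fingerprint while removing cells little better than water. Even a 10% solution can distort patterns. Protease and detergent probably persist in droplets and act on the next sample.

Instead, dilute one part FlowClean with 99 parts ultrapure water. After each measurement, flush everything the sample touches, including the cytometer connection, and follow with two ultrapure water rinses.

Support for this dilution comes from few organisms and one setup, so verify it locally. Process about ten alternating pairs of culture and water, and calculate percent carryover as 100 times each blank's cell concentration divided by that of the culture before it. Check patterns against manual preparation and water-only washing, keeping the weakest wash that preserves them and brings carryover near its minimum.

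Roughly 1–4% will still carry over, so 0.1% is an unrealistic specification. A faint copy of the previous sample's dominant population therefore deserves caution.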